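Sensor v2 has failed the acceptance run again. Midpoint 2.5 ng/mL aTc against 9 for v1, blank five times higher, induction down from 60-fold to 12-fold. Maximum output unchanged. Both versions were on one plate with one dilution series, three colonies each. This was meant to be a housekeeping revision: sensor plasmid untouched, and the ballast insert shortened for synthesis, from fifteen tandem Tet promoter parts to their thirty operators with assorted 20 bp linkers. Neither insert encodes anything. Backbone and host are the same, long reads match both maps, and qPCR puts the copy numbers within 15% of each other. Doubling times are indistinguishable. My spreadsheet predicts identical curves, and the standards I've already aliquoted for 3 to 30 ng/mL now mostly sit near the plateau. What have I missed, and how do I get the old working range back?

You have most likely made a stronger TetR sponge. Your spreadsheet treats all thirty operators as equivalent, but bare, spaced operators tend to sequester TetR better than those inside promoters. The mechanism is unproven, but promoters can recruit RNA polymerase and transcribe even when they encode nothing, which may reduce TetR occupancy. The new spacing and flanks may also improve binding. Less free TetR explains the higher blank, lower midpoint and unchanged maximum, and the blank alone accounts for your lost fold induction. Your checks leave copy number, rearrangement and growth unlikely.

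The surest way to recover the range is to reinstate the v1 ballast. If it must be shorter, use fewer bare operators. There is no established conversion factor, so make v2 truncations with about 6, 10, 15 and 20 operators. Your assorted linkers should provide unique priming sites, so PCR can save you another synthesis. Run these beside v1, v2 and empty backbone, using a blank and twofold steps from about 0.4 to 100 ng/mL. Choose the one matching v1 on both midpoint and blank, then fit an effective site count for each design in the spreadsheet.

If none matches, raise TetR modestly, though that means revalidating the sensor. To test the mechanism, disable the v1 promoters' -10 elements while preserving the operators. A shift towards v2 would implicate polymerase.

Keep your standards frozen and dark, as they should suit the corrected sensor.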